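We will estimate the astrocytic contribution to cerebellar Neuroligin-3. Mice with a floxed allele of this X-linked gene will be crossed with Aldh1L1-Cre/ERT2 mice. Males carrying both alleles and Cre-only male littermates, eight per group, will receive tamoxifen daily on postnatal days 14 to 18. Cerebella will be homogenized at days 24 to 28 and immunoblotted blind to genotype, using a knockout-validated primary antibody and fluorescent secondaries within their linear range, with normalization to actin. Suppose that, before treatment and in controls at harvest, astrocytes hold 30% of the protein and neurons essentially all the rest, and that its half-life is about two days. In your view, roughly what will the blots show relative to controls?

Tamoxifen activates Cre/ERT2 in Aldh1L1-expressing astrocytes, including Bergmann glia. Because males have only one copy of Neuroligin-3, a single recombination event removes a cell's ability to make new transcript. Existing message and protein then decay, while neuronal production continues. A whole-cerebellum blot reports the sum of the two pools.

The main question is whether enough time passes for the old astrocytic protein to disappear. Harvest comes six to ten days after the last dose, or three to five half-lives, leaving roughly 3 to 13% of that pool, and less in cells that recombined early. Since the pool is only 30% of the total, this remainder adds about one to four percentage points, too little to change the interpretation. This driver is generally efficient, and even if a tenth of astrocytes escaped recombination, that would add only about three more points.

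The knockout blots should therefore show roughly 70 to 75% of the control Neuroligin-3 signal after normalization to actin, with the earliest harvests perhaps slightly higher. The band will remain strong because neurons still make their share. With a validated antibody, linear detection and eight mice per group, a fall of this size should be detectable at ordinary blot variability, and both groups share any effects of tamoxifen or Cre itself. The measured reduction of about 25 to 30% will be a fair, slightly conservative estimate of the astrocytic contribution.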